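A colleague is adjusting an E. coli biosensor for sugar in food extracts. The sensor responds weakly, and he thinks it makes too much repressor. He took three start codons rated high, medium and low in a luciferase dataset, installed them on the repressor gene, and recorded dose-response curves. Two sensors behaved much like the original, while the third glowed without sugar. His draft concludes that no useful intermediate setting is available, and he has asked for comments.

The conclusion is premature because the three labels describe luciferase. On the repressor gene, those codons may differ severalfold from their ratings or change order, even if everything upstream matches. He may have built two high settings and one that is nearly off. Codons dismissed as inactive could also work here.

I recommend letting sensor performance choose the codon. After checking the beginning of the repressor gene for other in-frame starts, he should amplify it with a primer fully degenerate at the three start positions and verify the base mixture by sequencing. He can then grow about 100 clones with and without sugar, alongside the original sensor, and look for low background and strong induction per unit of biomass. If three of the 64 codons would serve, the chance of catching at least one is 1 − (61/64)^100, or about 99%.

Promising clones should be sequenced, reconstructed and given full response curves. Any claim about repressor abundance needs a protein measurement. The approach rests on few genes, so those curves will be the test of whether it suits this sensor.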